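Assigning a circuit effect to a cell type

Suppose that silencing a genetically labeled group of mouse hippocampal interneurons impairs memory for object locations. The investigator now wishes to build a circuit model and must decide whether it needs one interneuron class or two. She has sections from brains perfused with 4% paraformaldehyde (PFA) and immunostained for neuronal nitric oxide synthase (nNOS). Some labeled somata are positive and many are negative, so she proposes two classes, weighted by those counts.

The second class may be partly a product of tissue preparation. Standard fixation appears to mask nNOS epitopes and can move roughly half of the detectable cells into the negative column. Any model weighted by those counts inherits the error.

The proportions should be measured again using weaker fixative as well as a short exposure. Fresh blocks are placed in 1% PFA in 0.1 M phosphate buffer, pH 7.4, without prior 4% perfusion. No optimal time is established, but one, two and four hours at 4°C make a reasonable pilot, with the shortest that preserves anatomy and reporter being adopted. Because the gain depends on antibody and population, conventionally fixed tissue is stained alongside. Stimulation history should match, as activation may alter staining.

Each animal yields a percentage, 100 × double-positive somata / all labeled somata. Thin confocal planes separate true overlap from pyramidal cell nNOS, which light fixation also uncovers. Even this percentage is a floor, since a blank soma can have positive processes. The remainder therefore cannot, by itself, establish a second class.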